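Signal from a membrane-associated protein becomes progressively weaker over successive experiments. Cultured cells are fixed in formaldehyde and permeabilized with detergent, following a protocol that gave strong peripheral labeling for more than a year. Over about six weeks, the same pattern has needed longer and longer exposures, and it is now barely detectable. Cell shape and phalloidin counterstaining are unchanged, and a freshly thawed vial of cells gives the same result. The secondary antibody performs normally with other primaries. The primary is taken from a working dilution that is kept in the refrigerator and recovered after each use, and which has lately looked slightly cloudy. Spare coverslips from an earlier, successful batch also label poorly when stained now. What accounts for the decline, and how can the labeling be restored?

The reused primary antibody has almost certainly deteriorated. Each use depletes it, and cloudiness suggests microbial growth or aggregation. Poor labeling of the earlier coverslips also points to staining rather than the cells or fixation.

Discard the working dilution and prepare a new one from stock in fresh, filtered blocking buffer, first spinning the stock at about 12,000 g for five minutes. Test it on spare and new coverslips at the original exposure. If both remain weak, try an untouched aliquot or a new vial.

In future, dilute only what is needed that day and store the stock in small aliquots as the supplier recommends. Inverting coverslips onto 30 to 50 µl drops on Parafilm makes reuse largely unnecessary. If reuse is unavoidable, add 0.02% sodium azide and limit it to a few rounds.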